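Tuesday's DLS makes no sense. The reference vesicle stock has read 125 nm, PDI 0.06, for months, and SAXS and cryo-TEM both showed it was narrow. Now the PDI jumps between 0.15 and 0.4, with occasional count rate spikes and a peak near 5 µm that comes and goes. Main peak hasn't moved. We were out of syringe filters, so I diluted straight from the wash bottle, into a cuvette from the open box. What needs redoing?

Just Tuesday's dilution and measurement. The spikes and intermittent 5 µm peak almost certainly mean dust from the wash bottle or cuvette, and the unmoved main peak suggests the stock is fine.

- Rinse a cuvette from a sealed pack three times with 0.2 µm filtered diluent. If you're still without filters, use freshly drawn ultrapure water, or unopened sterile buffer if the stock is buffered.
- Run a blank, looking for low, steady counts.
- Make a fresh dilution, cap it, check for bubbles and equilibrate for five minutes before taking three runs.

A PDI near 0.06 settles it. If spikes persist despite a clean blank, spin an aliquot at about 2,000 g for five minutes and measure the upper portion. Repeat anything else diluted from that bottle too.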